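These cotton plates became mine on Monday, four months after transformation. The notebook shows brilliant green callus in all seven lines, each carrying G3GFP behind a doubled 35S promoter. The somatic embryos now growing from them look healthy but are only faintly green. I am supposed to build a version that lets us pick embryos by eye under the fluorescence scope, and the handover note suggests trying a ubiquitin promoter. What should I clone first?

I should change the protein first. Doubled 35S can light up somatic embryos at this age, but G3GFP pales during differentiation while sfGFP and Clover stay bright. A promoter swap could waste months. I will put Clover into the same vector and regenerate several lines beside G3GFP, imaging callus and stage-matched embryos at fixed settings and subtracting empty-vector background. If the G3GFP-to-Clover ratio drops across lines, the variant is the likely cause. If both fade, I will examine the promoter or tissue. Meanwhile, the faint embryos get PCR and a western blot.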